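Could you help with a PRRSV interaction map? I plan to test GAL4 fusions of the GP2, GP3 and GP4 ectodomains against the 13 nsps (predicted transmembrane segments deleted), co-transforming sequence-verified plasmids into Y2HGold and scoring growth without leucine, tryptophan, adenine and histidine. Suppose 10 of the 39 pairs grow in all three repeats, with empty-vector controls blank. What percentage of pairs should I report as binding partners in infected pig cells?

If I picture myself as a GP3 ectodomain in an infected pig cell, my first minutes are spent being threaded into the endoplasmic reticulum. There I acquire glycans and disulfides and join GP2 and GP4. I then travel through the secretory pathway and out of the cell, never facing the cytosol as a folded protein. The nsps are made on the other side of that membrane, and their soluble domains work in the cytosol or, for some, the nucleus. Only short loops of the membrane-spanning nsps are likely to face me.

As a GAL4 fusion in yeast, I am instead made in the reducing cytosol and imported into the nucleus. I spend days there without my glycans, disulfides or usual partners, probably exposing sticky surfaces, beside nsp domains I would never normally meet. I could switch on the reporters in every repeat. Blank empty-vector controls show that I don't activate them alone, but cannot exclude this stickiness.

Would that spoil only a few hits? Misfolding alone might leave some genuine ones, but the membrane separates nearly every pair being tested, so even real binding in yeast would usually be irrelevant to infection.

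I would therefore report no percentage for infected pig cells. I would say that 10 of 39 pairs (26%) activated yeast two-hybrid reporters, and expect few or none to be direct ectodomain partners during infection. To find plausible contacts, I would test the glycoproteins' cytosolic tails or full-length proteins in membranes, then confirm candidates in infected macrophages by crosslinking before lysis, since detergent also mixes the compartments.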